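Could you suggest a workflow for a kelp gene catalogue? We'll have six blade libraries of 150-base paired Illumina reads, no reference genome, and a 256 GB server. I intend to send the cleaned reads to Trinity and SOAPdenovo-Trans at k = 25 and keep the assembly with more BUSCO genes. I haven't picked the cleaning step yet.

Whatever you pick will sit upstream of two rival methods. When rivals thrive on different inputs, choosing their common filter can amount to choosing the victor. In neuroscience, keeping only high-activity moments makes recorded position-coding cells show a clearer pattern than simple simulated ones, while random sampling reverses the order.

Your filter is trimming stringency. In land plants, a light touch slightly improves Trinity's completeness but can halve that of SOAPdenovo-Trans at k = 25. Kelp and longer reads may behave differently, but I'd suspect that light trimming alone would undersell SOAPdenovo-Trans.

Let each assembler have the cleaning that serves it best. After Rcorrector, make one lightly trimmed set and another using Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if that removes a quarter of the reads. Assemble both with each program. If the pattern carries over, SOAPdenovo-Trans should prefer the strict set. Try that set at k = 21 and with multiple k-mers too, since it can then reach or exceed Trinity's completeness.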